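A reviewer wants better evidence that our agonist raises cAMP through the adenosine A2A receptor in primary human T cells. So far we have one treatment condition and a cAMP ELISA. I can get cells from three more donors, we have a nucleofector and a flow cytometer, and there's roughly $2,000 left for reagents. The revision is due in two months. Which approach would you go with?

I'd knock out ADORA2A with Cas9 RNPs in all three donors and run an antagonist alongside. Losing the response both ways is convincing, and the antagonist gives you a result even if editing disappoints.

- Activate with CD3/CD28 for 48 to 72 hours, then nucleofect a million cells with about 40 pmol Cas9 and 100 pmol pooled sgRNAs, including a non-targeting control. Expand in IL-2 for a week and rest overnight.
- Check editing by Sanger sequencing, aiming for 80% or more. A2A antibodies are too unreliable for validation by flow.
- Compare vehicle, your agonist, 1 µM CGS 21680 and 10 µM forskolin for 15 minutes. Knockouts should lose the CGS response but retain forskolin's.
- In control cells, run an agonist dose response with and without 100 nM SCH 58261, added 20 minutes earlier.

Include adenosine deaminase (1 U/mL) to remove endogenous adenosine, unless it degrades your agonist. Use rolipram (10 µM) to preserve cAMP, since IBMX blocks adenosine receptors.

The budget is tight, so price the ELISA plates first and borrow Cas9 if possible. Pilot one donor by week three, leaving time for the others. If editing fails or costs too much, a rightward shift across three antagonist concentrations, with no effect of the A2B blocker PSB-603, is a respectable fallback.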